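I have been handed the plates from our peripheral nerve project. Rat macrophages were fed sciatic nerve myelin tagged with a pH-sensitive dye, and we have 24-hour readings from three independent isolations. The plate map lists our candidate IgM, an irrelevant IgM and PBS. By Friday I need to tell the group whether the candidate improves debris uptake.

My instinct is to divide by the irrelevant IgM, but if that reagent lowers uptake, a useless candidate will look helpful. Improvement has to mean beating PBS. I don't know whether macrophages show this suppression, so I'll check irrelevant/PBS. After subtracting background, I'll also calculate candidate/PBS and candidate/irrelevant for each isolation, build intervals on the log scale and report all three ratios. I'll say uptake rose only if the back-transformed candidate/PBS interval clears 1. If candidate/irrelevant also clears it, I can call the rise specific.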